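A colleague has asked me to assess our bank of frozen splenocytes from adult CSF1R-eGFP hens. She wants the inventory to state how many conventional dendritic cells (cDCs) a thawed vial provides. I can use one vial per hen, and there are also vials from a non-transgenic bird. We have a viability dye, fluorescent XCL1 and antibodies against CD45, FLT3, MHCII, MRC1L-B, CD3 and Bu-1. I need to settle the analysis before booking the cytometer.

I should count the FLT3-high XCR1-positive cells among all live singlets and consult eGFP only when that is done. Starting from green cells would be convenient, but some cDCs barely express the reporter while displaying the usual amount of CSF1R. In young birds that would lose about one in five. Selecting bright green would be worse, because macrophages outshine even the reporter-positive cDCs.

I will work in this order.

1. I will thaw and wash each vial, count its viable cells and stain an aliquot.
2. I will draw a wide leukocyte scatter gate and exclude doublets.
3. I will keep dye-negative cells, then CD45-positive cells. Thawing leaves dead cells, and those can bind XCL1 without having XCR1.
4. I will plot FLT3 against XCL1 for everything left, regardless of eGFP. A fluorescence-minus-one tube sets the XCR1 cutoff. The FLT3 cutoff goes at the lower edge of the bright cluster, since weaker staining includes macrophage-like cells.
5. I will calculate cDCs per vial as (FLT3-high XCR1-positive events ÷ live singlet events) × viable cells recovered from that vial.
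6. I will split the cDCs by eGFP, using the non-transgenic cells as the negative reference, and keep both parts in the inventory total.

Before trusting the numbers, I want to see nearly all FLT3-high cells binding XCL1. Both eGFP fractions should be MHCII-high and lack MRC1L-B, CD3 and Bu-1. If every cDC is green, I will search for an inherited gate or a fluorescence threshold.

I cannot simply scale up a green count. The one-in-five estimate has a slim basis, and although adults also have reporter-negative cDCs, their share may differ. Each hen gets her own measurement. Freezing could also alter staining, so I will check the gates against fresh splenocytes.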